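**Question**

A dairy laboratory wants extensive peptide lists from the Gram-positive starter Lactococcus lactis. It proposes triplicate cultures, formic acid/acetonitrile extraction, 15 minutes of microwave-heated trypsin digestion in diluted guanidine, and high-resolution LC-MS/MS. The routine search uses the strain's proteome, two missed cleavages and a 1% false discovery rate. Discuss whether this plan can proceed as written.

**Model answer**

The plan pairs an abbreviated procedure with a cutoff meant for a thorough one. Shortcuts can shift real cases across such a cutoff, where they vanish unexamined. In shallow genome sequencing, for example, discarding rarely seen sequences as errors also deletes real variants, making bacterial isolates look too alike.

Here, fifteen minutes may leave many peptides with three or more uncleaved sites. The software would never consider them, and the short lists might be blamed on poor extraction.

Gram-negative bacteria treated this way can yield mostly heavily miscleaved peptides, and moving from two missed cleavages to five typically multiplies identifications by about 2.4. For Lactococcus this remains a suspicion, so a pilot should come first. Examine all fragmented precursors, since the identified ones are already filtered. Far more than 15% above 3,000 Da would suggest incomplete digestion. Permit masses to about 6,000 Da and compare limits from two to five, or beyond if gains persist, at the same false discovery rate. Fix the routine limit where the gains become small.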